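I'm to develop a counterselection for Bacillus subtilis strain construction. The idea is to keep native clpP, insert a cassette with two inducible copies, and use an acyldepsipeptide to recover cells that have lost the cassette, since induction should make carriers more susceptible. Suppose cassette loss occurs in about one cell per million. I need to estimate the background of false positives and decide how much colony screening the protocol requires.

The tempting estimate is that a carrier needs three mutations to escape, making background negligible. But in an engineered B. subtilis strain with two extra expressed clpP copies, resistant colonies arise at roughly the single-copy frequency, about one per million, with only one copy mutated. That would rival my real excisions. Native-copy mutants are highly resistant, and even added-copy mutants far exceed the parent's minimal inhibitory concentration (MIC).

Why would one mutation be enough? Probably defective subunits trap normal ones in inactive complexes. One assembly-defective variant does so in purified mixtures, but it isn't established that a minority of mutant subunits suffices. My background estimate stands whichever explanation is right.

I'll plate independent parent and induced carrier cultures at equal multiples of their own MICs and compare survivors per viable cell. I'll also measure ClpP with and without inducer and drug, because the drug induces the native copy far beyond both additions. The protocol will assume single-copy background, require PCR confirmation of cassette loss, and include sequencing every remaining clpP copy and promoter before I keep a strain.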